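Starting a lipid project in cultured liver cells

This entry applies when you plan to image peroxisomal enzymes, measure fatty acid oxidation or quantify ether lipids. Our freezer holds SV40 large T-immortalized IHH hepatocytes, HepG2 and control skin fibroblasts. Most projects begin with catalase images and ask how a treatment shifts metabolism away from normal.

Choose cells by readout, and treat IHH as PEX7-deficient until your stock tests otherwise.

1. Stain thiolase alongside catalase, because they use different import signals, PTS2 and PTS1. Diffuse thiolase alone indicates PTS2 failure, which catalase and β-oxidation checks miss.
2. Take HepG2 or fibroblasts for PTS2 imaging and α-oxidation, because both depend on PEX7.
3. Take fibroblasts for ether lipids, because IHH is markedly short of plasmalogens.
4. Compare HepG2 plasmalogens with fibroblasts in one assay before calling them normal, because they can be very low despite working import.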